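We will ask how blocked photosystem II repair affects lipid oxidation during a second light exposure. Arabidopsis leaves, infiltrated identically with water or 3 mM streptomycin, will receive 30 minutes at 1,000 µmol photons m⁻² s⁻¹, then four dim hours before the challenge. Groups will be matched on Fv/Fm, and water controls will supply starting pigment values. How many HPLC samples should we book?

Infiltration stress is not a concern, since both groups undergo it. My reservation is that one inhibitor is trusted to change one thing. Processes coupled to its target can shift too, and their effects get credited to that target. The calcium chelator BAPTA-AM, for instance, can exaggerate calcium's specific role in mitochondrial disposal by stalling general autophagy.

Here the coupled process is zeaxanthin removal. Leftover zeaxanthin, an antioxidant, could mask part of the cost of losing repair.

Streptomycin slows zeaxanthin epoxidation even when Fv/Fm matches controls, and although the epoxidase is nuclear-encoded. The effect appears indirect, possibly following blocked repair. Book both groups at three times: before light, after light and just before the challenge. That makes six samples per replicate. Use pilot variance to choose enough replicates to resolve ten percentage points of de-epoxidation.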